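Injecting DNA into medaka fish eggs is a way to make protein quickly. Two constructs can tie when injected at the customary site, the cytoplasm, yet differ severalfold in yolk, possibly because one promoter is especially active around the yolk.

Indole protects Pseudomonas bacteria against an antibiotic. A mutant can look unprotected at the normal strain's indole dose, yet be protected at another, possibly because its balance of defence and stress has shifted. In both cases, one customary setting conceals a candidate's ability.

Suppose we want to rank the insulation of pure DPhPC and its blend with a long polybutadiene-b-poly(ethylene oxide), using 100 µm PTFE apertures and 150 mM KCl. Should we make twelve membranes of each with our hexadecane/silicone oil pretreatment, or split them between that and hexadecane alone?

The first option gives unlike materials a single setting, which penalises whichever it suits less.

| Role | Eggs | Bacteria | Membranes |
|---|---|---|---|
| Candidates | Constructs | Strains | Compositions |
| Setting | Injection site | Indole dose | Oil |
| Possibly underrated | Yolk-active construct | Mutant | Blend |

Split them. A short-chain version of this hybrid is qualitatively reported to leak with hexadecane/silicone oil but seal with hexadecane alone, whereas DPhPC works with both. For the longer polymer, this is only a suspicion.

Make six independent membranes per combination, reserving silicone-free chambers and films for 4% v/v hexadecane in pentane. Check capacitance and measure leak without pores. Excess conductance confined to the blend with silicone would indicate incompatibility, in which case rank both using hexadecane alone.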